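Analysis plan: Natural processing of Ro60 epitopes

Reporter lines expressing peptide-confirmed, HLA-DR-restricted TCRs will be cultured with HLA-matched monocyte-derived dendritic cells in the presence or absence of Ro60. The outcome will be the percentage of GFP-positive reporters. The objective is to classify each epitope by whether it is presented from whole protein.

The antigen-free wells may not be negative, since dendritic cells alone can strongly activate a Ro60 reporter. Requiring an increase could therefore misclassify epitopes. Monocytes or PBMCs will be assayed in parallel, with every presenter tested unloaded and with Ro60 immune complexes. Baselines suppressed by anti-HLA-DR will be reported as HLA-DR-dependent, with the ligand unidentified, and those TCRs will be retained. Processing will be scored as a blockable increase over controls on presenters with low baselines, preferring dendritic cells when eligible. If none is eligible, we will defer classification and test another matched donor.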